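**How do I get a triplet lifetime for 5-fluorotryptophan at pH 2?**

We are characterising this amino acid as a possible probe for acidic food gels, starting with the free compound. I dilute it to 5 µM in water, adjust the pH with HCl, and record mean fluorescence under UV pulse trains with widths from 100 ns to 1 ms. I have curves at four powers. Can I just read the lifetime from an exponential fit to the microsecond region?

Such curves report every light-driven change in brightness, including changes in protonation. Ordinary tryptophan in unbuffered acid brightens over about 0.5–10 µs, probably because excitation makes its carboxyl group more acidic and converts dim cations into brighter zwitterions. That rise overlaps the triplet relaxation, so an exponential fit can understate the triplet or miss it.

For tryptophan, the cure is 40 mM HEPES. Although pH 2 is far outside its usual buffering range, it evidently speeds proton exchange enough to make the rise negligible. Your analogue may behave similarly, but that needs testing.

Prepare samples with 0, 1, 10, 20 and 40 mM HEPES, each titrated to pH 2, and measure them at your highest power. Choose a concentration at which there is no rise and the shape has stopped changing. A falling curve alone is insufficient, because it can conceal some brightening.

Then repeat your power series in that medium and fit globally, allowing for slower dark states. Below saturation, the triplet relaxation rate extrapolated to zero power is the reciprocal of the lifetime you want.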